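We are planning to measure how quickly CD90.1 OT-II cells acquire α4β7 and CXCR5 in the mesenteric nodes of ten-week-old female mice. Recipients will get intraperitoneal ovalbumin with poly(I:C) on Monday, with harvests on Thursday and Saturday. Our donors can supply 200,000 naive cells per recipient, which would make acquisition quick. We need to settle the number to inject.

Write each measured α4β7+ percentage as P(N, t) = P(5,000, t) + B(N, t), where N is cells transferred, t is the day and B is the dose effect. Therefore, B = P(N, t) − P(5,000, t).

Competition for priming predicts negative B. Instead, for 50,000–200,000 cells, B is positive on day 3 and near zero by day 5. CXCR5+ frequency and relative egress show no detectable counterpart.

Estimate B with confidence intervals by transferring 5,000, 50,000 and 200,000 cells and sampling nodes on both days. Keep the smallest dose providing sufficient events.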